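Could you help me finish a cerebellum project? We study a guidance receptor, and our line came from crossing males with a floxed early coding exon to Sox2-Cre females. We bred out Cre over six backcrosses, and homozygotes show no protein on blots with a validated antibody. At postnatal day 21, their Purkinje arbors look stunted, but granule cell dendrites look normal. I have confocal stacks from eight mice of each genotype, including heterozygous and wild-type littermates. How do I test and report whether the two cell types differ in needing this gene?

A spared cell type can mislead when the allele still supplies some protein, as happens when transcripts splice around a gene trap. Your mice inherit a deletion of early coding sequence, and you have verified that the protein is gone. You can therefore analyze them as nulls with the material you already have.

1. Code the image files so that whoever traces them cannot see the genotype. Set inclusion rules beforehand, such as complete labeling and no cut branches.

2. Sample the same lobules in every animal, so that regional differences in shape do not get mixed up with genotype.

3. Choose one main readout that suits both cell types, such as total dendritic length. Treat branch number and Purkinje arbor area as secondary measures.

4. Use the mouse as the unit of replication. Either average the cells of each type within an animal or fit a mixed model that accounts for animal and litter.

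5. Keep all three genotypes separate. Losing one copy can have an effect, and pooling heterozygotes with wild types would obscure it.

6. Test the interaction between genotype and cell type, which directly asks whether the two populations respond differently. Use log-transformed lengths, because these neurons differ enormously in size and you want to compare proportional changes.

7. Plot each animal and report the percentage change for each cell type with its confidence interval. The granule cell interval tells readers how large a defect you can exclude.

If the measurements bear out your impression, write that the receptor is required for normal Purkinje dendrites and that its complete loss has no detectable effect on granule cell dendritic length at day 21. Because every cell in these mice lacks the gene, leave open which cells must supply the protein. Your present question needs no further breeding.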